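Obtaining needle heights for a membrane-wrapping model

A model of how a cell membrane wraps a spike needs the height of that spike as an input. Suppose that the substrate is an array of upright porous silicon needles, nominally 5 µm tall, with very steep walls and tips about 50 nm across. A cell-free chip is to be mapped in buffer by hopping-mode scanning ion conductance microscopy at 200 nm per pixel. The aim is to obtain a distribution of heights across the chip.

It is natural to assume that a probe will exaggerate a needle's width but preserve its height. With a vertical pipette at this pixel size, however, bare needles of this kind drop out of the image altogether. A level map is no evidence of a level chip.

To reveal them, incline the pipette and its hopping axis to about 33° above the substrate. For height H and angle θ, plan on hops exceeding H/sin θ and shadows extending H/tan θ. A 5 µm needle thus calls for hops above 9.2 µm and hides nearly 8 µm of ground behind it. Only the side facing the pipette is recorded, and the lower shafts of neighbours may be obscured, so choose needles with visible bases, such as those in the front row.

The raw image shows steps. Correct its slope and then rotate it before measuring. This procedure gives interpretable shapes, but how closely it recovers true heights remains to be established. For the model, use heights from inclined scans after checking a subset against electron microscopy.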